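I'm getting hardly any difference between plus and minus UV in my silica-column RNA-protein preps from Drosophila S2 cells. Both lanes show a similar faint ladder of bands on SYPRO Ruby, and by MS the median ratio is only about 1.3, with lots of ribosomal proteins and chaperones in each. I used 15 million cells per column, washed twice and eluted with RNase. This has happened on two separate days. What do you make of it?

It looks as though you're seeing background with very little crosslinked protein on top. Dirty columns alone would usually still leave extra bands in the UV lane, so two faint lanes make me suspect the irradiation first.

- The UV may not be reaching the cells. S2 medium absorbs strongly at 254 nm, as do plastic lids. Wash into cold PBS and irradiate a thin, uncovered layer at about 400 mJ/cm². Check the bulbs' wavelength and output.
- The complexes may not be binding or eluting. Measure RNA in a water eluate, expecting tens of micrograms. If it's low, check the alcohol concentration and column capacity. If it's good, digest that eluate in solution, since protein released by RNase on the column can stay on the silica.
- Free protein may be surviving two washes. Lyse fully in guanidinium thiocyanate, shear and clear the lysate, and use three guanidinium washes before two ethanol washes.

The quickest test is to put irradiated and control cells through TRIzol. UV should remove much of the RNA from the aqueous phase. If it doesn't, fix the irradiation. If it does, work on the column, falling back on the interphase prep (OOPS) if necessary.

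Also check that the MS ratios weren't median-normalized, which can erase real enrichment. Before paying for another run, load equal cell equivalents and look for a clearly stronger UV lane.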